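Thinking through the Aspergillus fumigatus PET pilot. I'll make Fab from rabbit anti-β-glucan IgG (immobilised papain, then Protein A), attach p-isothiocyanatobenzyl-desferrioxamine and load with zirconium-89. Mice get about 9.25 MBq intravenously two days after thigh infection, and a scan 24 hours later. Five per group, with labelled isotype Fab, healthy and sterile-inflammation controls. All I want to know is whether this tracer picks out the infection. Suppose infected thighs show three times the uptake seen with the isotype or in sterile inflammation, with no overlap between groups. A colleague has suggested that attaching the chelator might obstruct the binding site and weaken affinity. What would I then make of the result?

Let's follow the tracer from the bench to the image. Papain releases Fab, Protein A removes Fc and undigested IgG, and the isothiocyanate attaches to accessible amines. A lysine near the binding site could be modified, so some molecules may bind less well. But those molecules would behave more like the isotype, pulling our ratio towards one. Damage severe enough to defeat the tracer would have erased the separation we are supposing. We might be losing some contrast, but that cannot readily explain a threefold advantage.

Next we load zirconium and inject. Much of the Fab goes to the kidneys, where the label stays, and some leaks into any swollen tissue. Zirconium that escapes the chelator tends to reach bone, so we keep the femur outside our thigh region. Label could also travel as small zirconium-desferrioxamine species, which is interesting because Aspergillus can take up ferrioxamine-type siderophores. However, the isotype carries the same chelator and metal into the same infection. For these routes to explain the result, the two preparations would need markedly different purity or stability, which is unlikely with matched preparation and routine radiochemical checks.

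Finally, the scanner counts zirconium wherever it has been retained. At 24 hours, most Fab has cleared from blood, while the roughly 78-hour half-life leaves about 80% of the radioactivity undecayed. Leakiness could hold some tracer in the thigh, but the isotype measures that in infected tissue, and the sterile lesion tests whether inflammation alone retains our Fab. We exceed both threefold, without overlap.

We would conclude that this tracer picks out the infection from sterile inflammation in this model at 24 hours, most likely by binding β-glucan. Enough binding has survived conjugation to do the job. An affinity measurement could help us improve the contrast later, but we don't need it to accept the pilot result.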